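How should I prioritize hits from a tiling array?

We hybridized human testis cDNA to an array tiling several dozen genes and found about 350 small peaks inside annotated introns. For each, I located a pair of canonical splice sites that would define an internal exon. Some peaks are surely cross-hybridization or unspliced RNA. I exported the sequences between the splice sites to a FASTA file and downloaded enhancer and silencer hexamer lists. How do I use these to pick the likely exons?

Your FASTA file stops at the splice sites, so it omits the sequence you need for comparison. An enhancer-rich hit means less if the intron around it is equally rich. True exons generally carry more enhancers and fewer silencers than the neighboring intron, and most false ones show little difference. That is a property of the sequence, so it applies to array hits just as it does to computer predictions.

Export again from the transcribed sense, using the splice sites as boundaries. For every hit, keep the interior minus 3 bases at either end, plus two 100-base intronic windows. Leave a gap of 20 bases before the exon and 6 after it to avoid the splice signals. Mark exons shorter than 46 bases or introns shorter than 126 as untested territory.

Next, take one motif list, ideally one that combines several sources, and mask every base touched by a match, handling each piece separately. Overlaps earn nothing extra. Call the masked share of the interior De and the masked share of the two windows Di. Your score is (De − Di) / max(De, Di), or zero if nothing is masked. Repeat with the other list.

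Suppose two hits both have silencer coverage of 0.12. With flanks at 0.24, one scores −0.5. With flanks at 0.12, the other scores zero. Your present file would make them look identical, and silencers are where this helps most.

As a sanity check, known exons should come out around +0.25 for enhancers and −0.4 for silencers, with nonrepetitive pseudo-exons around zero. Cross-validate your cutoffs from starting values of +0.14 and −0.22. You could merge both scores with splice-site strength by logistic regression, but verify on held-out data that this beats interior-only scoring.

Finally, compare antisense Alu hits with Alu pseudo-exons, which also score near −0.4 for silencers. Confirm your favorites by RT-PCR, and remember that rarely used exons can score weakly.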